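To measure autophagy, a cell's recycling of its contents, one blocks digestion and counts the fluorescent spots that accumulate. Long exposures can change the count even in mutants incapable of autophagy, possibly by disturbing other processes, and any extra spots inflate the estimate.

Streptomycin is given to leaves to stop repair of their photosynthetic machinery. It also slows removal of a protective pigment, apparently indirectly, so a treated leaf differs from its control in more than repair. In both methods, one comparison contains two effects.

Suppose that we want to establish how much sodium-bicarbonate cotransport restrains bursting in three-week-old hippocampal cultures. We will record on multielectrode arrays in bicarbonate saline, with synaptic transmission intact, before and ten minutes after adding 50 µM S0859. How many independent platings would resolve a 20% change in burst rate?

Replication sharpens a drug difference without separating its sources. Here the intended target is the cotransporter, and the counterpart of pigment removal is synaptic inhibition. Losing it should excite the network, exaggerating the transporter's apparent restraint however many platings are used.

At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. Shortening exposure, which can help with autophagy, is therefore unpromising. First measure currents evoked by 30 µM isoguvacine in tetrodotoxin, before and during treatment. Then pilot a transporter knockdown, confirming slower pH recovery and preserved GABA-A conductance. Calculate the number of platings from the variance of that comparison.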